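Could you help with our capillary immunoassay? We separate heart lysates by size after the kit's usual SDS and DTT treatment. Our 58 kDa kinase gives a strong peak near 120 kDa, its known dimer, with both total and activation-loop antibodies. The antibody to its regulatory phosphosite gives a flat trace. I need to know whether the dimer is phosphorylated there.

Most people would add more antibody, but a dimer that survives SDS can bury one epitope while displaying others. Take it apart first.

Give aliquots prolonged incubation in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C as unvalidated starting points. Dilute to your instrument's buffer limits. Choose the shortest treatment that moves nearly all total signal into the monomer peak, then probe the phosphosite beside a routine aliquot. Evidence for masking is limited and comes from blots, so let that comparison decide.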